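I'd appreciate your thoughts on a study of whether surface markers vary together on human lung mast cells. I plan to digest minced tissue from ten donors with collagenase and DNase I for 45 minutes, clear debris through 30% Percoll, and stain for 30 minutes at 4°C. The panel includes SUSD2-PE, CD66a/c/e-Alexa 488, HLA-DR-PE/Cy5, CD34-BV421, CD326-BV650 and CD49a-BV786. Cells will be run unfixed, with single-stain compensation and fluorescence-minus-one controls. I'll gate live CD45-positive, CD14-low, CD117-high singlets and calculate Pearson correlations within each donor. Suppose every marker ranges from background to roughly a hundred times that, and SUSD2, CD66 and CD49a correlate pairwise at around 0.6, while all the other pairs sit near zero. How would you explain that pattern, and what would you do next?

A correlation of 0.6 among three markers needs a shared factor explaining roughly 60% of each one's variance, assuming similar contributions. Any artefact must be that large while sparing your other three markers.

Autofluorescence deserves a look because granular mast cells can glow in several channels together. However, your signals reach a hundred times background, so even a severalfold variation in background would mainly affect the dimmest cells. The colours also fit poorly. Autofluorescence is generally strong in the BV421 and Alexa 488 channels and weaker near 786 nm, yet CD34-BV421 correlates with nothing while CD49a-BV786 belongs to the trio.

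Cell size has a similar difficulty. A twofold range in diameter gives about fourfold in surface area, or 0.6 log units against your two. That is roughly a tenth of the log variance, and it should lift the other pairs as well.

Residual spillover is also too small and in the wrong places. A compensation error of 1 to 2% on a signal a hundred times background adds roughly one or two background units, given comparable channel scales. I would expect it first between PE and PE/Cy5 or among the Brilliant Violet dyes, and those pairs sit near zero.

The likeliest explanation is therefore real covariation of SUSD2, CD66 and CD49a, with HLA-DR, CD34 and CD326 varying largely separately. It could reflect a shared maturation state or tissue niche, although correlation alone establishes neither the cause nor discrete subsets. I would next use the existing plots to see whether the trio forms a continuum or separate clusters, then sort cells high and low for all three from each donor. Compare their transcriptomes, their tryptase, chymase and CPA3 content, and their IgE-dependent degranulation. Staining sections for SUSD2 with tryptase would then show whether this axis follows location in the lung.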